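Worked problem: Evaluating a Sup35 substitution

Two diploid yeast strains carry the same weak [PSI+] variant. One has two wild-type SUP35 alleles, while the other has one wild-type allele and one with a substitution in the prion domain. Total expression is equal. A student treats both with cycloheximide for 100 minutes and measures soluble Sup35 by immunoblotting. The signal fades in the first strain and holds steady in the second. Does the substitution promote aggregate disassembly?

A quick answer of "no, because nothing accumulated" would discard the very pattern that disassembly can produce. The soluble pool S obeys

dS/dt = release − k × ends × S,

where k is the conversion rate constant. Cycloheximide leaves the capture term running. In weak [PSI+], capture outweighs release, so holding S steady is itself a departure from normal.

Define R as soluble signal after treatment divided by soluble signal before it. Using at least five cultures per strain, first test whether R is greater in the heterozygote than in wild type.

A mutant that simply fails to join aggregates could also pass that test. Therefore, give half of each culture 3 mM guanidine hydrochloride along with the cycloheximide. If inhibiting Hsp104 significantly lowers the heterozygote's R and restores the fall, its soluble protein can still be captured, and release was offsetting that capture. The wild-type halves reveal guanidine's general effect.

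Together, the two differences support enhanced resolubilization, although they establish neither a release rate nor net clearance. The student's answer must await the guanidine comparison.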